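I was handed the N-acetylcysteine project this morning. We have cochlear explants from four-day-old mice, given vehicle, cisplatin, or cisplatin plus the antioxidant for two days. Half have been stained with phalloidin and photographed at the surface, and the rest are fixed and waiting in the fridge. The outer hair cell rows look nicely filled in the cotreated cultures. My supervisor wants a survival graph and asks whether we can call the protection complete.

What do those photographs actually show me? They show bundles, and cisplatin can leave a bundle standing after the body beneath it has gone. I should allow for something like 7% of cells being decapitated this way, which is enough to make partial rescue look complete. With gentamicin, at nearer 2%, I could have lived with surface counts. A second blinded counter won't help, since we would both accept the same remnants.

So I need myosin VIIa alongside phalloidin on the stored explants. I'll take stacks through the full cell depth over 220 μm at matched apical and basal sites, keeping the regions separate. A bundle earns a place in my survivor count only if I can follow it, slice by slice, into its own body. Orphaned bundles and bundleless bodies each get their own column. Then I'll divide each group's mean intact count by the vehicle mean and multiply by 100.

I'll label the existing data "bundles remaining" and note that they may run modestly above survival. Simply subtracting 7% is tempting, but that number is too loosely established, and I don't know whether the antioxidant changes it.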